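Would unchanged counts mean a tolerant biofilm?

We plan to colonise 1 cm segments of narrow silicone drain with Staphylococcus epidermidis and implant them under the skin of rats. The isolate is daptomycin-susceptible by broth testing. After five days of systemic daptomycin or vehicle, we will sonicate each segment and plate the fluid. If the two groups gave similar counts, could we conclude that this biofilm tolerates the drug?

Best answer

Most people would ask about ordinary resistance, but your broth test covers that.

I'd look at the route between the agent and its target. A treatment can only act on what it touches, so buried material may be scored as resistant without ever being challenged. Protein chemists meet something similar when protein clumped on beads yields fewer identifications after a cool overnight enzyme digest than after a brief hot one with a heat-stable enzyme. Possibly the clumps stay inaccessible without heat.

Much of your biofilm will line a channel with nothing flowing through it. Under the skin, such channels fill with host tissue and immune cells, which probably hinder antibiotic entry. Your sonicator would then retrieve bacteria that had seen little drug, and you could call them tolerant by mistake. Vancomycin can lose its whole effect on S. aureus this way, although the evidence is thin and your combination needs its own check.

So similar counts would show only that this regimen failed in these segments. To test the biofilm itself, split the drain lengthwise before inoculation and implant each piece with its opened lumen facing down against the tissue. Pilot these alongside intact segments, with drug and vehicle for each shape, and record plugging and orientation at removal. A reduction confined to opened pieces would point to access. Consider tolerance only if correctly placed, opened pieces also fail to respond.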